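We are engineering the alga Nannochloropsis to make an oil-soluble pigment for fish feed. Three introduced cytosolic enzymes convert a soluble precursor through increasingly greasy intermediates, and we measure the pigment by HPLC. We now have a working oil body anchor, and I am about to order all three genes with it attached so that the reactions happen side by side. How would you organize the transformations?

Make lines with just one enzyme anchored first, leaving the other two soluble. Anchored proteins seem to compete for oil body surface, so your triple could yield much less than a single fusion. Start with the last enzyme, whose substrate is greasiest, and try it facing both the oil and the cytosol if your anchor allows. Next try the first enzyme facing the cytosol. Combine only those that help. The evidence is sparse and mixed, and sharing may cost nothing in your alga, so measure every combination beside your best single-anchor line.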